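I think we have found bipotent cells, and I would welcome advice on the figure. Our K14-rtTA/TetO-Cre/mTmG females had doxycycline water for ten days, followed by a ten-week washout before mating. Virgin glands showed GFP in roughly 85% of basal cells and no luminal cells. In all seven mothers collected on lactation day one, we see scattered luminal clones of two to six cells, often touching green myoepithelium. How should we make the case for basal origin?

These clones are probably driver leak. K14-rtTA/TetO-Cre can mark luminal cells during pregnancy without doxycycline, so neither your washout nor your virgin samples establish their ancestry.

1. Before anything else, mate triple-transgenic females that have never received doxycycline, match their parity to your traced mice, and collect on lactation day one. Evidence for the leak is thin, so its rate must come from your colony.
2. Score both groups blind for luminal clones per epithelial area, clone size and labeled luminal fraction. Subtract the never-induced mean from the induced mean, with a confidence interval based on mice. Without an excess, you have no case for bipotency.
3. Record basal neighbors, but expect green contacts by chance at 85% labeling.
4. Any excess could still come from rare luminal cells marked during the pulse. Label the luminal layer almost completely with K8-rtTA, with its own never-induced control, and look for dilution in ducts and alveoli separately. If you find it, exclude expansion of unlabeled luminal cells.

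For now, the legend should say that the clones probably reflect doxycycline-independent luminal recombination.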